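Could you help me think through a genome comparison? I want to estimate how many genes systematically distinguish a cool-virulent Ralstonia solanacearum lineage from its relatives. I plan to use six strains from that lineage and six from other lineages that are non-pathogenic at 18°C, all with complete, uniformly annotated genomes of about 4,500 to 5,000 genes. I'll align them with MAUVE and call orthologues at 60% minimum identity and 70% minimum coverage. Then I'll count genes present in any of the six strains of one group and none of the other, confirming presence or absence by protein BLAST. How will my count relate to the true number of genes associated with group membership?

I'll follow one gene through this comparison. Suppose it arrived on a prophage in a single strain and has nothing to do with temperature. It is annotated, finds no orthologue in the other group, and is confirmed absent there by BLAST. Because the rule says "any of the six", it is counted, although five members of its own group lack it.

Could such chance passengers dominate? Under a random six-versus-six split, a gene carried by one strain always qualifies, one carried by two qualifies 45% of the time, and one carried by three qualifies 18% of the time. Ralstonia has a large accessory genome, so at roughly tens to hundreds of rare genes per strain, arbitrary groups would also look very different. The diverse comparison group should contribute especially many. By contrast, a gene in exactly six strains matches the grouping in only 2 of 924 assignments.

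I therefore expect your count to greatly overestimate the systematic differences, plausibly reaching many hundreds or more. I would count genes present in all six of one group and none of the other, then compare that with all 462 possible splits. The survivors would distinguish the lineage, although shared ancestry prevents attributing them to cool virulence.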